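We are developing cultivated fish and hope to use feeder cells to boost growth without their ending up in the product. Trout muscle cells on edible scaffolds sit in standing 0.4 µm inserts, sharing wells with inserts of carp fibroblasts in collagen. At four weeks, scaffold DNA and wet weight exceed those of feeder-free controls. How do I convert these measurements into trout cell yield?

Total DNA and weight include every cell on a scaffold, whoever supplied it. Fibroblasts can reach an adjacent insert in some three weeks despite fine membranes, so part of your yield could be carp.

Before converting, image unrinsed scaffolds and run species-specific qPCR with their surface layers included. Use feeders and unexposed trout scaffolds as controls, and confirm carp signals in sections with a species-specific probe. Calculate yield as trout-specific DNA divided by DNA per trout cell, and report how many wells contain crossover. Evidence from other labs is mixed and may not extend to fish, so check each run.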